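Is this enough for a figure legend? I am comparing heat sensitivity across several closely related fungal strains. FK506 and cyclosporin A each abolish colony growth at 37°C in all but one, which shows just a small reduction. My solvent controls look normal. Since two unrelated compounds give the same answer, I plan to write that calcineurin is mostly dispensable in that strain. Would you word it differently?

I would write "tolerates both inhibitors." Each compound must accumulate and find enough of its particular binding protein, and one strain can frustrate both at doses that stop its relatives. Removing the gene will probably hurt more.

To claim anything about dispensability, make two independent catalytic subunit nulls in every background, preferably restoring the gene at its own locus as a control. Run fivefold spot series on solvent, FK506 (1 µg/mL) and cyclosporin A (100 µg/mL) for 48 hours at 24°C and 37°C.

Your measure is null versus parent on solvent, about fivefold per missing spot, adjusted for any 24°C defect. A drugged parent that beats its untreated null points to incomplete inhibition. A null harmed by drug points to other targets, especially with FK506. Check survival with two further days at 24°C.

Plates can also flatter the null. Grow triplicate shaken cultures at both temperatures for up to four days, since it may then do as badly as the other nulls.

This gap is thinly documented and its cause untested, so measure your own.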